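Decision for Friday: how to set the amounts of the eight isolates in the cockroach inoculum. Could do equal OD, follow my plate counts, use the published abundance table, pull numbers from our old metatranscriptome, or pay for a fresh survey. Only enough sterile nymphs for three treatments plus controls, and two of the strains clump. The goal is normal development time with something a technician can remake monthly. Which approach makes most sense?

Use your plate counts to define the recipe in CFU per strain, then turn it into frozen aliquots. I would make equal CFU the default, since it is simple and gives all eight a chance to establish. Test gut-like proportions too, because ratios can matter as much as membership and the gut may not correct them.

I would spend the three treatments this way:

- Give the first group equal CFU, starting at roughly 10^7 per strain per container on a small piece of sterile food.
- Give the second the same total in gut-like proportions. Use your counts if they came from guts, or otherwise the published table, provided it is DNA-based, with a floor of 1% per strain.
- Give the third equal OD at about the same total, since it is the easiest recipe if it works.

Run germ-free and frass-fed or homogenate-fed controls, and dose twice in the first week. Split each group over at least three or four containers, spreading nymphs from each ootheca across treatments, because the container is your replicate.

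Skip the metatranscriptome and any RNA-based 16S table, because RNA reflects activity and could lead you to overdose the dominant member or an active minority enough to harm the nymphs. That skew varies between hosts and may not hold in cockroaches, so check any RNA figures against DNA from your colony before using them. The published table is only a rough guide, as diet and colony change the community. A fresh DNA survey is worth paying for if you have neither gut counts nor a DNA-based table, or if all three mixes fail while the positive control works, when you would be looking for missing members or wrong ratios.

Clumping makes both OD and CFU unreliable. Harvest those two strains before they aggregate heavily, vortex with sterile glass beads for a fixed time, and check that three separate cultures give counts within about twofold. If they still clump, dose them by wet pellet weight.

For monthly use, freeze each strain separately in single-use aliquots with 15 to 20% glycerol at −80 °C, and base volumes on post-thaw counts. The technician then only has to thaw, pool, wash and back-plate, keeping any anaerobes away from air. Decide beforehand what counts as normal, say within 10% of the positive control's development time, and adopt the simplest recipe that passes.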